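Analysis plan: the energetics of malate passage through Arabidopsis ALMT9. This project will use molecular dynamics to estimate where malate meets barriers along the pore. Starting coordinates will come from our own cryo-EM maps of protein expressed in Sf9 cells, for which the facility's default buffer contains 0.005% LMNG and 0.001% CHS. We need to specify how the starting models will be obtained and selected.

The calculated barriers will depend on what occupies the starting pore, so our most consequential choice is to drop cholesteryl hemisuccinate (CHS) from the default buffer. With CHS, ALMT9 yields the same two phospholipid-plugged classes at 0 and 10 mM malate, and the additive's succinate groups occupy entry and exit malate sites. Deleting those molecules from the coordinates would leave us simulating an empty pore that the map never supported.

**Sample.** We will solubilize in 2% dodecyl maltoside and exchange into 0.005% LMNG, with CHS absent from every solution. Final buffers will contain either 10 mM malate or none.

**Classification.** Each dataset will receive the same symmetry expansion and successive rounds of classification without alignment. Density in the pore and its lateral fenestrations will define the classes, because backbone comparisons can miss the difference between plugged and unplugged particles.

**Data volume.** Collection will allow for more than two thirds of particles remaining plugged and lacking malate at the entry. From the rest of the malate sample, we expect a narrow unplugged class and a wide one holding three malates.

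**Interpretation.** We will attribute a state to malate only if the comparison between our two datasets supports this. We will not assign the recovery of unplugged classes wholly to CHS removal, as the contribution of resolution and sorting depth is unsettled.

**Simulation.** Neither unplugged model will be presumed to conduct. Simulated anion passage through these classes requires voltage and involves additional arginine movements, so pore side chains will be left unrestrained.

We will build both unplugged models from the CHS-free maps, embed them in bilayers, and follow malate along the pore with and without an applied voltage.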